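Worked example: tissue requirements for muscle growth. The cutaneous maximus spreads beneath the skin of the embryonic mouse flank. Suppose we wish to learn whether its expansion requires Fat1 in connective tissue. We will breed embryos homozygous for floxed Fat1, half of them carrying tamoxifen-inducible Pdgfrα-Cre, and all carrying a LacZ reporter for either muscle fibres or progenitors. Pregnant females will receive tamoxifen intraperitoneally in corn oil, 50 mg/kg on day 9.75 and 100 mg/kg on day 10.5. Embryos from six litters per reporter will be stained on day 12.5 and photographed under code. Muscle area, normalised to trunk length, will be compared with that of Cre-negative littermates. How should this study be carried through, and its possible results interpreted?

Our stain shows where reporter-expressing fibres or progenitors lie, so area measures their spread. If connective tissue Fat1 were dispensable, both genotypes should match. Both receive the same tamoxifen in the same mother, and trunk length allows for general growth delay.

Could we also be deleting Fat1 in muscle? Pdgfrα is expressed broadly in early somites, but by our injections it largely marks non-myogenic mesenchyme, and the muscle's precursors are already specified. To explain a clear deficit, recombination would need to reach a substantial share of them, whereas we expect few. A Cre-dependent fluorescent reporter with Pax3 or MyoD staining can confirm this.

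The same sections address mosaic deletion. With only two to three days for recombination and protein turnover, remaining Fat1 could hide a requirement.

We can proceed as planned, staining littermates together and comparing within litters. A smaller area in Cre-positive embryos would support a requirement for Fat1 in Pdgfrα-lineage connective tissue. Reductions with both reporters would suggest impaired progenitor expansion or migration, while reduced fibres alone would suggest impaired differentiation or elongation. Unchanged areas would argue against a requirement in this window only if deletion proved efficient.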